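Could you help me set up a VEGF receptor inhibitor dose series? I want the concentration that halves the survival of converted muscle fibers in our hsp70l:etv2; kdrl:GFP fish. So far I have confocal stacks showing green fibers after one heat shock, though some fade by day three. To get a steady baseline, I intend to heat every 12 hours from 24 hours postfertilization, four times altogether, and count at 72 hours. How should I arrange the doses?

Change the heating before choosing doses. Four shocks will probably bring your vehicle group to nearly zero ectopic cells, leaving nothing to halve, whereas one gives a robust response. Embryos normally use Etv2 transiently, and repeated induction can extinguish even its target reporter. Your fading fibers may be reverting or dying, so more Etv2 is no assured rescue.

1. Heat once at 24 hours, for 30 minutes at 38.5°C.
2. Verify that choice without drug against two and four shocks, since the evidence is qualitative. Image everyone at 72 hours, including equally heated siblings lacking hsp70l:etv2. Record edema and native vessel brightness.
3. For the dose series, map green fibers at about 36 hours, then randomize embryos to vehicle or inhibitor.
4. Fit the fraction remaining at 72 hours, relative to vehicle, against log concentration. Use tracking and apoptosis staining before calling lost fluorescence death.

Should you repeat this in human cultures, include several days of uninterrupted ETV2, with and without withdrawal, because those cells can convert while it stays on.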